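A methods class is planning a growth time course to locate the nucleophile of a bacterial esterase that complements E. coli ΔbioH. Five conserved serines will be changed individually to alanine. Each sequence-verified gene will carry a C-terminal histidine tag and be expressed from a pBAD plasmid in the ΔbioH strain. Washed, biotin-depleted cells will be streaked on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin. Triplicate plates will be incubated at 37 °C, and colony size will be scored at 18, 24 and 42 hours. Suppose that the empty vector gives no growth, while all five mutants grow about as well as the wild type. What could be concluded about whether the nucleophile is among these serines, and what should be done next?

Does growth of all five mutants exclude these serines? Only if colony size falls when esterase activity falls, so I need to examine that link.

Could the cells be living on stray biotin? Washing, depletion and avidin argue against it, and the empty vector's failure shows that growth needs the gene. Could the constructs be wrong? They are sequence-verified, and rare revertants would give scattered colonies rather than uniform growth.

How much activity does complementation require? Very little, because E. coli needs only hundreds to thousands of biotin molecules per cell. A multicopy pBAD plasmid with 0.02% arabinose and no glucose could supply enzyme in enormous excess. Once biotin is sufficient, a crippled enzyme and a normal one give the same colonies at every time point.

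But wouldn't losing the nucleophile abolish activity altogether? Not necessarily. It usually costs several orders of magnitude, yet the remaining binding site and oxyanion hole can still assist slow attack by water. Rare mistranslation might also supply a trace of active enzyme. Either could be enough here, although I can't tell that from the plates.

Might the nucleophile really be elsewhere? It could be an untested serine, or the enzyme could use different chemistry. However, both possibilities predict the same plates as a saturated assay does, and if one of the five sits in a recognizable nucleophile motif, it remains my strongest candidate.

What do I conclude, then? No single one of these serines is required for growth at this expression level, but the nucleophile may well be among them. I would use the histidine tags to purify all six proteins from the ΔbioH host and compare initial rates, ideally on pimeloyl-ACP methyl ester, using fresh resin for each to avoid wild-type carryover. I expect, with moderate confidence, that one mutant will lose nearly all its activity.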